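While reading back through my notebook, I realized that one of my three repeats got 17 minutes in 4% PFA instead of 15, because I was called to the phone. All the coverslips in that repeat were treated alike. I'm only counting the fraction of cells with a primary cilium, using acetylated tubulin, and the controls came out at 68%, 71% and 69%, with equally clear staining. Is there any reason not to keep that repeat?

No, keep it. Two extra minutes in 4% PFA is well within the usual 10 to 20 minute range and shouldn't change whether a cilium is detectable with acetylated tubulin. Every coverslip in that repeat was treated alike, so the comparison within it is fair, and controls of 68%, 71% and 69% with equally clear staining give no hint of a problem. Leave the actual time in your notebook and analyze all three repeats together as planned.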